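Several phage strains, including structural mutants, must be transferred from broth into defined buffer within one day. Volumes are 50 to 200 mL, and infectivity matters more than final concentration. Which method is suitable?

I would use tangential flow diafiltration with a 100 kDa hollow-fiber module for strains that tolerate pumping. It takes roughly one to two hours per strain and avoids pelleting, which can damage structural mutants.

Pilot an aliquot of each mutant alongside wild type beforehand, comparing total PFU (titer × volume). T4 lacking both gp24 (bypass strains) and Hoc can lose infectivity even at modest pressure, possibly through mechanical damage. For these, default to gravity size exclusion on Sepharose 4B in your final buffer, splitting large volumes across runs and collecting the void peak.

For diafiltration:

1. Clarify each lysate at 8,000 × g for 15 minutes, filter through 0.45 µm PES and save a sample for titering.
2. Rinse the module and equilibrate it with your buffer, including about 10 mM magnesium for tailed phages.
3. Concentrate to 20 to 30 mL, keeping transmembrane pressure below about 3 psi and shear near 2,000 per second. Avoid foam.
4. Wash at constant volume with six volumes of buffer, removing over 99% of freely passing solutes.
5. Close the permeate, recirculate briefly, then collect and pool with a buffer rinse.
6. Compare total PFU before and after for every strain.

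Use separate modules or clean between strains with 0.5 M NaOH for 30 to 60 minutes, if compatible. Rinse thoroughly and plate the rinse to check for carryover.

Without this equipment or time for pilots, or with more than three or four strains, dialyze in parallel instead. Use 100 kDa tubing at 4 °C, with a separate bath per strain and three changes of 20 to 50 volumes over the day. This is gentlest, though exchange may be less complete. Centrifugal concentrators suit robust strains at 50 mL, provided they never run dry.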